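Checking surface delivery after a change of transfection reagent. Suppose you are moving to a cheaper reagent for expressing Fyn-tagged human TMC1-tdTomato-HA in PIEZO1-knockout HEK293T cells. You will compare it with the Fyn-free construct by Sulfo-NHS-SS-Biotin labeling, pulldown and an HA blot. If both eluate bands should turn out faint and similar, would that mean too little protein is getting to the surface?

Yes, provided the labeling and pulldown worked. Weak labeling despite surface delivery is a problem with Fyn-tagged mouse TMC1 in these cells, and that construct calls for quantified imaging and plasma membrane isolation. Yours is the human construct, which labels well, so the usual reading applies and routine controls are enough.

First, probe the eluates for an endogenous surface protein such as the transferrin receptor. If it is also faint, repeat with freshly dissolved biotin reagent in cold, amine-free buffer, and check the beads. Probe for a cytosolic protein too, as its absence from the eluate shows that the cells stayed intact.

Next, examine HA in the inputs. A weak input points to low transfection or expression, so adjust the ratio of DNA to transfection reagent. A normal input with an eluate no stronger than the retained control points to poor delivery.

Adopt the new transfection reagent if the tagged construct labels clearly above its control. Otherwise, with the assay controls in order, treat surface expression as low and return to the old one.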